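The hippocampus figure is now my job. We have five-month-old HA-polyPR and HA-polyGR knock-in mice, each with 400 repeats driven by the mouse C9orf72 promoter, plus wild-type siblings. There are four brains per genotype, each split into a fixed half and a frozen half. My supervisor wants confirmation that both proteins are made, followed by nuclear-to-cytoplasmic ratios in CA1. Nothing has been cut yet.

I should not promise a PR ratio. Nuclear polyPR is familiar from short overexpressed constructs, but ours will probably resemble wild type on sections even if GR lights up. Anti-PR may fail alongside HA, since both depend on accessible epitope.

So the frozen halves come first. I will run RT-qPCR from the shared upstream exon junction into HA. Subtracting housekeeping Ct gives ΔCt, subtracting the GR mean ΔCt gives ΔΔCt, and relative expression is 2^(−ΔΔCt).

The deciding measurement is protein. I will homogenize in RIPA with 2% SDS, sonicate, and collect supernatant after 20 minutes at 13,000g at room temperature. All three genotypes go into both repeat-specific electrochemiluminescence sandwich assays.

The evidence for failed staining is slim, so I will still try both antibodies, using GR sections to verify HA and borrowed inclusion-bearing tissue to verify anti-PR. Only signal above wild type gets a ratio. There is no proven staining fix to chase. If PR shows up in lysate alone, I will place the blank images beside the RNA and protein data and write "expressed, localization unknown."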